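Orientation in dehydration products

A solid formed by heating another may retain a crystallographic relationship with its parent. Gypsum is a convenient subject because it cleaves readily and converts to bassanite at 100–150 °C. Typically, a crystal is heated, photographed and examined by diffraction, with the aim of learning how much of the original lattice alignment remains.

The most important choice is the size of the specimen when it enters the oven. A crystal 1–2 mm wide seems small, yet its bulk becomes essentially randomly oriented. Its preserved outline and parallel surface needles conceal this disorder. The likely explanation is internal dissolution and reprecipitation in water that circulating air cannot reach. Surface images consequently exaggerate alignment, while bulk X-ray patterns obscure what survives near the faces.

Prepare two sizes instead. Leave some pieces whole, and grind the remainder to pass a 35 µm sieve before heating at 130 °C for one hour. Store both under dry nitrogen. Measure X-ray pole figures for the pieces. Transfer the powder to carbon-coated grids with absolute ethanol, and collect short electron diffraction exposures from several grains, indexing them to exclude beam products. Inheritance, called topotaxy, is supported when a porous grain derived from one crystal still diffracts as one crystal.

The evidence for this size effect is limited. Check it on your own material by applying one technique across a range of thicknesses.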